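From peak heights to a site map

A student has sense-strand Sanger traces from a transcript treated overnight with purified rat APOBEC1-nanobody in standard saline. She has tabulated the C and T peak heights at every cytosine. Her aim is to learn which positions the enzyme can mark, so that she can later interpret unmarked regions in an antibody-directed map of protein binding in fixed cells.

Each edited molecule reads as T, so T/(C+T) estimates the fraction converted. That fraction depends on reaction rate, which salt and cooling both reduce. Favourable conditions yield about 25%, while noise hides anything below 5–10%, so a fivefold drop erases the signal. Expect blanks at 75 mM NaCl or 25 °C, even at editable positions.

She should therefore remeasure overnight in 20 mM total NaCl at 37 °C, reserving cold saline for reversibly pausing the enzyme during targeting. Since laboratories' findings conflict, she should verify this with her own 20–150 mM series.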